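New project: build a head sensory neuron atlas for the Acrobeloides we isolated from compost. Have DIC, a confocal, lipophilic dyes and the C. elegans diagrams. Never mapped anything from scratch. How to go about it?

Start by mapping what is reproducible in your animal under neutral cell numbers, and add C. elegans names later as hypotheses. Acrobeloides is distant enough that position and dye uptake alone won't establish homology.

Found a line from one female (many are parthenogenetic), barcode it with 18S and 28S, and stick to young adults. Try DiI at 10 µg/ml for two hours and overnight, with C. elegans as a control, then destain for an hour on food. If filling is poor, try DiO or add 50 mM calcium acetate. Map each stain separately, since they may fill different cells.

Mount on agarose pads with 10 to 25 mM azide. Collect fluorescence and DIC stacks at 0.3 to 0.5 µm steps from the nose past the basal bulb. Add fixed, DAPI-stained heads to count the cells that dye misses.

Draw your best five animals by hand first, which is the quickest way to learn the landmarks. Then score about twenty, each side separately, recording soma position relative to the nerve ring and pharynx, dendrite destination, axon route and filling frequency. Have a colleague test your key blind on new stacks.

A familiar pattern can contain different neurons: the dorsal DiI trio is ASK, ADL, ASI in C. elegans but probably ADF, ASK, ADL in Pristionchus pacificus. Look for ADL as an anchor, by an axon that bypasses the amphid commissure, enters the nerve ring laterally and forks.

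Give each proposed homology a confidence level, using the published electron microscopy reconstructions of Acrobeles complexus, a much closer relative. Settle important doubtful cells with HCR in situs for conserved markers, or electron microscopy of their cilia.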